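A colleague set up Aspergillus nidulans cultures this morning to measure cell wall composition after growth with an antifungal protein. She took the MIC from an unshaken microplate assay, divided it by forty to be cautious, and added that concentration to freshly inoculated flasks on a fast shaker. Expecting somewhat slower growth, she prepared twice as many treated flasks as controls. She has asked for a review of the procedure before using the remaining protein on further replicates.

She should hold back the remaining protein. A fortieth of the plate MIC sounds mild, but a protein present from inoculation can prevent growth in strongly shaken flasks at roughly a sixtieth. Even half of that can leave only a twentieth of the normal biomass. Doubling the flasks achieves nothing if none of them grows.

Her next run should be a titration under exactly the conditions planned for the harvest. She should include an untreated flask, start at MIC/16 and keep halving to around MIC/1,000, going higher or lower if no dose gives partial growth. The shift has been described for just one protein and fungus, and its cause is unknown, so this is how she will learn whether it applies to hers.

After weighing the harvests, she can select a reproducibly inhibitory dose and calculate the flask number as required mass divided by treated yield per flask, rounded up. She should confirm similar inhibition in the main run. If inhibition is severe, wall differences may partly reflect delayed development.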